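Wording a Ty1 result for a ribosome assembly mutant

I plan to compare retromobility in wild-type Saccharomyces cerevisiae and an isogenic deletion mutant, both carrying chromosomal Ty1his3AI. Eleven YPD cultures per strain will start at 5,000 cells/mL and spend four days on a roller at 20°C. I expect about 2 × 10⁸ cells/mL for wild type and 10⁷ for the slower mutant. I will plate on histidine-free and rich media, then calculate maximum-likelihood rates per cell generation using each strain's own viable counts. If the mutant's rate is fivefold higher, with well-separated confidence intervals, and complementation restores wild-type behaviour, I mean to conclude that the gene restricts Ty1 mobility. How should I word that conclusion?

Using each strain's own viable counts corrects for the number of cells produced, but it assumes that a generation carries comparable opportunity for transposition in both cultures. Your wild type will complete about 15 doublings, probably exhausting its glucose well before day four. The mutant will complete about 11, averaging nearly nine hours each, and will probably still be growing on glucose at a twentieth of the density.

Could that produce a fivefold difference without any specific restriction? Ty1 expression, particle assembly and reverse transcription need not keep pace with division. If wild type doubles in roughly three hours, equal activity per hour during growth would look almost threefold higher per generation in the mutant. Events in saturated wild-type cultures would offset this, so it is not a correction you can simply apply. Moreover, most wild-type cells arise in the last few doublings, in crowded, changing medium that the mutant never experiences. Nothing so far establishes that the mutant's rate is raised at all, since a depressed wild-type value gives the same ratio. Is the His⁺ count a faithful record once a culture approaches saturation? Insertions are heritable, but their frequency is preserved only if the cells carrying them keep dividing and forming colonies as well as the rest. Neither likelihood fitting nor narrow intervals tests that. Complementation cannot either, because it restores the crowded harvest along with the gene.

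Reasoning takes you only as far as that doubt. Limited experimental evidence with the reporter suggests that apparent rates can fall around sixfold between mid-exponential and early stationary phase. A fitness cost of Ty1 activity is a likely but unproven cause. Sampling your wild type in both phases would show how large the fall is in your background.

For now, write only: “The strains were harvested in different growth phases, which could account for the entire apparent difference.” Before drawing any conclusion about restriction, grow each strain through about eleven doublings to 10⁷ cells/mL, confirm that growth is still exponential, and plate without outgrowth.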